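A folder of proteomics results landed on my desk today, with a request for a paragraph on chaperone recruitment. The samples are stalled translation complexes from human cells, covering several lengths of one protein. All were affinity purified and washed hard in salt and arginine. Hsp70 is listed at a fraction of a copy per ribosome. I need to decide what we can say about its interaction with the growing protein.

Most people would write "at least this fraction was bound", reasoning that washing only removes things. But one thing it can remove is the 40S, and the bared 60S face may itself recruit Hsp70. Possibly none of our signal belongs to the chain.

The folder can answer two questions. Are the ribosomes whole? I'll scale iBAQ values to the large-subunit average, check for about one chain each, and look for missing 40S proteins and accompanying eIF6. Does Hsp70 respond as the chain lengthens and folds? If it stays level alongside eIF6, I'll suspect the ribosome or tag.

Location matters most, and that needs bench work. I'll exchange into arginine-free HEPES with magnesium and 100 mM KCl, then crosslink for an hour at 25 °C with 1 mM DSBU. Searching every component lets me see whether the substrate-binding domain meets our protein or an interface protein like eL24. Chain links to uL29 will be my positive control.

Direct contacts plus length dependence would justify "recruitment". Level occupancy with ribosome-only contacts would mean probable background. That interpretation has little precedent and cannot exclude binding in cells, which I'd pursue with gentler purification.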